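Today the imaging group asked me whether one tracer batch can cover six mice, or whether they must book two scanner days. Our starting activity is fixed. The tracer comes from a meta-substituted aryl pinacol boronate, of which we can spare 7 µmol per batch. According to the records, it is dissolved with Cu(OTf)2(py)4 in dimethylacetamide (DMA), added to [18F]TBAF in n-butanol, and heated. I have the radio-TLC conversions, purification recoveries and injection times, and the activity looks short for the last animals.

The natural move is to project the recorded yield forward and ask for either a second day or more precursor. But that yield comes from copper premixed with boronate. If copper gets time with the fluoride first, conversion at this loading may be about twice as high, which could change the booking. A copper–fluoride complex might form and ease transmetalation, though that is unproven.

So I need fresh runs before I answer. I'll make two solutions: 7 µmol of boronate in 300 µL DMA, weighed as mg = µmol × molecular weight / 1000, and one equivalent of copper complex, about 4.9 mg, in 100 µL DMA. After drying the fluoride with 0.75 µmol tetrabutylammonium bicarbonate, I'll take it up in 200 µL n-butanol.

Next comes the part that matters most. Only the copper goes in, and it stirs for five minutes at room temperature. The boronate follows, then 10–15 minutes of stirring at 110 °C, cooling, and a quench with 1 mL water. I'll hold butanol to DMA at 1:2 because cutting the alcohol costs conversion. Extra copper would mostly give me more to remove.

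I can't promise the gain, since it is known from a single substrate and five minutes is just a working value. Replicates with and without the wait will tell me. If I have conversion to spare, I can trim boronate and copper together, still pre-stirring.

I'll pick the heating time t that gives the largest conversion × 2^(−t/109.7). Before any animal is injected, I also need an HPLC co-injection for identity and an authentic protodeboronated standard to show separation, because that arene could compete for our target.

Finally, I'll sum dose × 2^(delay/109.7) over the six mice, counting each delay in minutes from the end of synthesis. If the new isolated activity comfortably exceeds that sum, one batch supplies enough.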